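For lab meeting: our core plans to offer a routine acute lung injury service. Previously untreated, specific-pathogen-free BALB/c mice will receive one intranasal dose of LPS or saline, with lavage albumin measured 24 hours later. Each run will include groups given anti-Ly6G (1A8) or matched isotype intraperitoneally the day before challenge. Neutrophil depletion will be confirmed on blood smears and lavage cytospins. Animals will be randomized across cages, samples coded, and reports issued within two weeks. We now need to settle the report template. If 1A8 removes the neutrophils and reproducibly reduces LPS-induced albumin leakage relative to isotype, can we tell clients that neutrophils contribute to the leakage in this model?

I need to decide whether 1A8 could reduce albumin leakage by some route other than removing neutrophils. Loss of other cells is the first possibility, but that is mainly a problem with anti-Gr-1, which also recognizes Ly6C on monocytes. The 1A8 clone is selective for Ly6G. Bound antibody can mask Ly6G and fake depletion by flow cytometry, but smears and cytospins identify cells by morphology, and they cover both the circulation and the airspace.

The reagent is also a rat immunoglobulin, so I should consider anti-rat responses and neutrophil rebound. Those matter with repeated dosing over longer periods. These mice are previously untreated and the experiment ends about two days after injection, with depletion checked directly. Offering the service routinely does not change that, since each run uses fresh animals. The isotype group covers the injection and the general effects of foreign IgG.

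What the isotype does not reproduce is the clearance of antibody-coated neutrophils, which could alter macrophage behaviour. However, much of that clearance occurs in the liver, spleen and marrow, beginning a day before a challenge delivered to the airway. To explain the result away, it would have to suppress the lung response while the missing neutrophils themselves contributed nothing. I have no evidence of that here, and recruited neutrophils have well-established means of damaging the alveolar barrier. If depletion itself injured the lung, I would expect more leakage, which works against the proposed finding.

The saline groups establish that the leak is induced by LPS, while randomization and coding deal with cage effects and biased handling. The proposed wording also claims only a contribution, leaving room for neutrophil-independent leakage.

I see little risk of misleading clients. With confirmed depletion and a reproducible reduction relative to isotype, the template can say that neutrophils contribute to LPS-induced albumin leakage at 24 hours in this model.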